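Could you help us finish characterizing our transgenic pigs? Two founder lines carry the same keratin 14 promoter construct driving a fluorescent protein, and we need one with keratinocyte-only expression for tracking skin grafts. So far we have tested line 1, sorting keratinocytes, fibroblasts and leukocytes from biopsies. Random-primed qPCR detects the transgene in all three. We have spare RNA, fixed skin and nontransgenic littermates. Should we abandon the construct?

Keep it for now. Your assay adds sense and antisense RNA together, because random primers copy both and PCR gives the same product from either. Only sense RNA encodes your protein, so step 3 matters most.

1. Survey the same populations in line 2, with littermate cells as negatives. A shared promoter does not ensure a shared pattern. In mouse thymus, RIP-OVAhi gives qPCR signal only in mature medullary epithelium, but RIP-mOVA gives it across antigen-presenting subsets, dendritic cells among them.

2. Assess carryover. For the transgene and a keratinocyte marker, calculate ΔCt against a reference gene, subtract the keratinocyte ΔCt, and take 2^(−ΔΔCt). If the transgene value in fibroblasts or leukocytes far exceeds the marker value, stray keratinocytes are an unlikely source.

3. Resolve the strands in any line with unexpected positives. Prime one reverse transcription with the reverse primer to copy sense RNA, and another with the forward primer to copy antisense RNA. More DNase or cleaner sorting cannot replace this.

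4. Run a third reaction containing enzyme but no primer. If this self-priming background is substantial, repeat with tagged primers.

5. Use standard curves to estimate sense copies (S) and antisense copies (A) above background. Tabulate S and S/(S+A) for every population, since a small sense fraction can still represent real message.

6. Hybridize your fixed skin with a probe that detects sense RNA, alongside markers for all three cell types.

If sense RNA is confined to keratinocytes, line 1 remains a candidate. If other cells contain it, expression really is broader than intended. If line 2 is already restricted by ordinary qPCR, strand testing there adds little.

Antisense transcription is only a plausible explanation even in RIP-mOVA mice, and your construct may behave differently. Check the assay on RNA of known orientation before making breeding decisions.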